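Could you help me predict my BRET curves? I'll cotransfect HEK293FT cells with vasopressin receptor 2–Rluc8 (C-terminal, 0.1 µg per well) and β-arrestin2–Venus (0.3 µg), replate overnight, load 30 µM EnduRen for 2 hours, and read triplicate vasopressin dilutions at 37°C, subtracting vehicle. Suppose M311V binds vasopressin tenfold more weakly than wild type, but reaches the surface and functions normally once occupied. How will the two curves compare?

You would expect two rising sigmoid curves of vehicle-subtracted BRET against log vasopressin concentration, with M311V shifted about tenfold to the right and reaching a similar plateau. Arrestin recruitment follows receptor occupancy fairly closely, with little amplification, so weaker binding should appear mainly as a higher EC50.

The luciferase is worth a thought, because it sits on the receptor tail, near where signalling partners bind. To spoil this comparison, though, it would have to prevent recruitment or affect the mutant differently from wild type. V2 receptors generally tolerate C-terminal fusions and still recruit arrestin strongly, and your readout does not depend on efficient G protein coupling. Both constructs also carry the same tag, on the opposite side of the membrane from the binding pocket, and the mutant behaves normally once occupied. Any modest effect on absolute potency should therefore be shared, leaving the ratio of EC50 values essentially intact.

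The straightforward prediction holds. If wild type has an EC50 of, say, 3 nM, expect roughly 30 nM for M311V, with a similar slope. The mutant will give less signal at low and intermediate concentrations, then catch up at saturation, given comparable expression. A series from about 10 pM to 10 µM, compared at the same time after addition, should capture both curves, running parallel about one log unit apart and ending at about the same maximum.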